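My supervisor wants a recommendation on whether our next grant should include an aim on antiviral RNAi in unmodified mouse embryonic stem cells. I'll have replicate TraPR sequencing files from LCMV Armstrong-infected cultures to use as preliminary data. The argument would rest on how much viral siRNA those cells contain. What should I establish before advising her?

I need to know whether our case rests on reads from segment ends. In this material, abundant 21-nt terminal reads pass an siRNA size filter and might exaggerate our evidence. Leaving the termini in the reference and soft-clipping enabled, I'll tag terminal reads with a non-templated 5′ G, then redo each replicate's counts, peaks and phasing without them. That measures their influence, though they could still be either debris or authentic siRNAs. If both versions agree, I'll advise from the standard analysis. If they disagree, she gets both counts and a recommendation to make the aim exploratory.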